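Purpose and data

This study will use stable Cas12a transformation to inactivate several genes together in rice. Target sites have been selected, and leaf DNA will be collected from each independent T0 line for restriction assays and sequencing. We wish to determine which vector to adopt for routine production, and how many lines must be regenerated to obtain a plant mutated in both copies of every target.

Editing in T0 rice depends strongly on the complete construct architecture, and tissue culture does not even out the differences. In particular, self-processing by Cas12a does not make per-guide ribozymes redundant. A compact array with only terminal ribozymes can leave most lines incomplete, even under its own strong promoter.

Primary construct. The nuclease and guides will have separate strong Pol II promoters, with maize ubiquitin driving the guides. Each guide will be a hammerhead-crRNA-HDV unit, joined in tandem by Golden Gate assembly. We will retain both the dedicated cassette and the individual ribozymes, because neither alone is expected to give near-complete biallelic editing. Long guide transcripts from one U6 promoter are excluded.

Comparator. Our fallback for size-limited vectors will be a single transcript carrying the nuclease and an array ending in an extra direct repeat. We expect it to give fewer complete knockouts.

Replication. Both constructs will carry identical spacers, with at least 30 independent lines each. Very small pilots can flatter a weak design and will serve only to detect gross failure.

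Genotyping. Each site will be called wild type, monoallelic, biallelic or chimeric. Amplicon sequencing will confirm the restriction results.

Endpoint. Constructs will be ranked by f, the observed proportion of lines biallelic at every site. Counting any edit as a success would overstate the supply of usable plants.

Production size. We will generate at least ln(0.05)/ln(1-f) lines, rounded up, for a 95% chance of one or more fully biallelic plants. If targets are added, we will expect a lower f and estimate it again. A persistently poor site will prompt a review of its guide before its position.

Limits. The expected ranking rests on few guide sets in rice cultured at 32 °C, its cause is unknown, and findings elsewhere are mixed. Our own comparison will therefore decide, and we will repeat it for cooler conditions or another species.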